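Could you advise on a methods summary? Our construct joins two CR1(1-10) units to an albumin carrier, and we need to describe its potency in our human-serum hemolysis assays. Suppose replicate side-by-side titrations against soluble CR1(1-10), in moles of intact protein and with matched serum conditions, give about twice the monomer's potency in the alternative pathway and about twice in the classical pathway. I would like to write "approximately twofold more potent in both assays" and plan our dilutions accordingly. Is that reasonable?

Yes, with those readings, your sentence is right.

A single figure causes trouble when someone infers it from the number of domains, or borrows it from one pathway for the other. Two-unit CR1(1-10) fusions of the anti-C3d antibody 3d8b show why. In human serum they are roughly 6 to 12 times as potent per mole as the monomer in alternative-pathway assays, yet that large gain does not appear in classical-pathway assays.

Your figure would rest on a direct measurement in each pathway, with replicates, the proper molar basis and matched serum. That is already the comparison needed to detect a difference, and the two ratios agree. The gain of the antibody fusions is not a target that your construct has to reach.

Here is the plan. Tabulate monomer IC50 divided by fusion IC50 for each assay, with the replicate spread, and state the serum conditions. Centre each fusion dilution series on half the monomer's molar IC50 in that assay. Then report one approximately twofold figure for this construct in these two assays, as you proposed.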